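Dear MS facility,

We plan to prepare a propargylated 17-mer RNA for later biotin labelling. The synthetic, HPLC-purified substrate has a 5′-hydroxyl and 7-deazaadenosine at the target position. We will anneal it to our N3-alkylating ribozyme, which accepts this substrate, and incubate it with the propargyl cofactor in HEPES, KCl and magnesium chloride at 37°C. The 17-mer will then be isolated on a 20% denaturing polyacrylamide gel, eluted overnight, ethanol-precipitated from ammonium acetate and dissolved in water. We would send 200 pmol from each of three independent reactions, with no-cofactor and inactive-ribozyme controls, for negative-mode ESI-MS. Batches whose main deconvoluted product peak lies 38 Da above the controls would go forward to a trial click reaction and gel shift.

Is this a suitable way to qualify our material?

Propargylation adds a net C3H2, or about 38.02 Da, so the expected shift is correct. Alkylation at N3 may leave the base positively charged, but the ion then loses one additional proton to reach a given negative charge state, and deconvolution still returns an increase of 38 Da.

The obvious rival is potassium, which adds about 37.96 Da when it replaces a proton. On an RNA of roughly 5.5 kDa, routine ESI-MS would struggle to distinguish the two, and the reaction contains KCl. However, denaturing electrophoresis separates the RNA from the reaction salts, and ammonium acetate precipitation replaces most remaining metal ions with a volatile counterion. Both controls pass through the same buffer and workup, so residual potassium should appear in them too. Adducts also tend to form a ladder, and are unlikely to yield one dominant shifted peak only in the three complete reactions. The trial click then provides an independent test that potassium cannot pass.

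Loss of the modified base is another concern, because N3 alkylation weakens the glycosidic bond of ordinary adenosine, and the workup includes an overnight elution. The target here is 7-deazaadenosine, whose glycosidic bond is much more resistant to cleavage, so substantial depurination is unlikely. The ribozyme is already known to accept this substrate. Terminal heterogeneity should not confuse the spectrum either, since the RNA is synthetic, purified and has a defined 5′-hydroxyl.

The gel may not separate modified from unmodified 17-mer, but the spectrometer will resolve them easily, and 200 pmol is ample. Intact mass does not locate the modification or prove that the alkyne remains reactive. Nevertheless, the inactive-ribozyme control tests for uncatalysed alkylation, and the gel shift tests the reactivity needed for biotin labelling.

This is a suitable way to qualify the material, and it should go ahead as planned. Confidence is high, because the cleanup, matched controls and click trial together leave little risk of accepting a batch that lacks a usable propargyl group.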